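In yeast genomic run-on measured on arrays, signal falls with ORF length more steeply than Pol II ChIP signal, which declines only slightly. The difference persists after normalization to genomic DNA. It is therefore unsafe to correct only the jump between probe designs and read the remaining decline as biology.

A workable correction is to subtract the difference between the two assays' length curves:

1. Normalize run-on signal to genomic DNA hybridized on the same filters, and average replicates.
2. Convert run-on and Pol II ChIP values to log2, then to z-scores.
3. Split genes by probe design, such as whole-ORF probes below 3 kb and 3′-terminal 1 kb probes for longer genes.
4. Within each class, fit a lowess curve against ORF length for each assay, starting with a 20% span.
5. From each gene's run-on z-score, subtract the run-on curve minus the ChIP curve at that length.
6. Multiply by the original log2 run-on standard deviation, add back the mean, and undo the log.

A possible explanation for the excess slope is that polymerases move downstream during labeling, skewing label toward 3′ ends. Alternatively, longer genes may carry a larger share of arrested polymerases, which ChIP detects and run-on does not. In that case, part of the slope is real and the correction overestimates long genes. The corrected trend follows ChIP by construction, including any ChIP length bias, so their agreement afterward is not evidence of accuracy.

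If your system differs, plot both assays' uncorrected z-scores against length within each probe class, and skip the correction if they agree. If run-on falls more steeply, apply the correction and report any length-related conclusions with and without it.

The excess slope is established for Saccharomyces cerevisiae growing exponentially in YPD, assayed by radioactive run-on on macroarrays. For sequencing-based run-on, other arrays, labeling times, growth conditions or organisms, treat length bias as an open possibility and use the check above. The concern is mainly comparisons between genes of different lengths. Comparisons of one gene across conditions should remain valid provided any bias stays constant.

By default, for yeast run-on macroarrays, subtract the difference between the run-on and ChIP length curves, fitted separately for each probe design, before comparing genes.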